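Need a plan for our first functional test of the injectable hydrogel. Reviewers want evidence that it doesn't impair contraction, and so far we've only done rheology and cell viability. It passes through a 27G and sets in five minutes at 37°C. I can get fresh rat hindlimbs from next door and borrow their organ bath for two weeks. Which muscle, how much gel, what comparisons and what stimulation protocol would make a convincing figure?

Use EDL, ideally from rats under about 150 g, because it has two good tendons and is thin enough to oxygenate. Dissect immediately after death. Soleus is better if your target is slow muscle.

Inject about 10 µL slowly in one short pass along the long axis, with the same volume of vehicle and an identical track in the opposite leg. Judge the gel against vehicle, because two lengthwise passes of even a finer needle can alone cost an EDL roughly 30% of maximal force. The cost of your single 27G pass may differ, so check at 120 to 150 Hz, as twitches can look normal despite damage.

Aim for eight to ten randomised pairs, plus four to six pairs comparing uninjected with needle-only muscles to show what the 27G itself costs. Match handling times. Reserve the first three days for practice, using dyed gel to check retention.

Hold every muscle at resting length in Krebs gassed with 95% O₂/5% CO₂ at 37°C for five to ten minutes for setting, then equilibrate for 20 minutes at 25°C. Check beforehand that the gel stays set when cooled, and work warmer if necessary.

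Using platinum plates and supramaximal 0.2 to 0.5 ms pulses, find optimal length, then deliver 300 ms trains at 10, 30, 50, 80, 120 and 150 Hz, two minutes apart. You'll need a transducer rated for about 5 N.

Show representative traces, force-frequency curves in N/cm² for all four groups, paired maximum forces and a section locating the gel. Report the difference between gel and vehicle with its confidence interval against a preset margin, say 15%, since a nonsignificant result alone won't establish no impairment. This tests acute effects, so longer-term claims need injection in vivo.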